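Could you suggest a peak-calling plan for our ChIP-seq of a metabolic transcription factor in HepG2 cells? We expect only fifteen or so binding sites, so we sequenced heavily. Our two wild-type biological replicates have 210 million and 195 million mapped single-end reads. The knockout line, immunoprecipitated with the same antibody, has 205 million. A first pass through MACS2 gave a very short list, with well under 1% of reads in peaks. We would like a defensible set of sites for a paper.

Your knockout has 205 million reads, essentially the same depth as either ChIP, so you can call peaks on the complete libraries in the usual way.

Deep sequencing of a factor with few sites can cause trouble when the ChIP has roughly ten or more times the reads of its control. MACS2's internal scaling can then lose sites that random ChIP subsets near the control's depth would recover. Your ratios are close to one, and discarding reads may simply cost you sensitivity.

1. Run strand cross-correlation on each ChIP to estimate the fragment length, L. Look mainly at the relative strand correlation, for which a value above about 1 is reassuring. With fifteen sites, a normalized strand coefficient under 1.05 and less than 1% of reads in peaks are expected, and neither is grounds for rejection.

2. Apply the same mapping-quality filter and duplicate handling to all three libraries.

3. Call each replicate with `macs2 callpeak -t rep1.bam -c ko.bam -g hs -q 0.05 --nomodel --extsize L -n rep1`, substituting your fragment length and file names. Remove peaks in blacklisted regions.

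4. Repeat the calls with `-p 0.001` in place of the q-value, and run irreproducible discovery rate analysis between the two biological replicates. The customary cutoff is 0.05. This retains peaks that rank consistently in independent preparations, and these form your reported set. Check that the strong peaks from step 3 are among them.

5. View every retained site in a genome browser. A convincing site is enriched in both replicates and lacks that enrichment in the knockout. Look at known target genes too, and describe any weak, uncalled signal separately.

6. Confirm the sites on which your conclusions depend by ChIP-qPCR in wild-type and knockout cells, including an unbound region.

A short list that passes these checks is a reasonable result for this protein.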